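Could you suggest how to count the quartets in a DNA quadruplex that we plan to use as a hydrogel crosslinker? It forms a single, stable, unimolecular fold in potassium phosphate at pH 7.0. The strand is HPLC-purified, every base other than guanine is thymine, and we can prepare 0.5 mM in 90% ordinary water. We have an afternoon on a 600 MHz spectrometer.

Mixed conformers are the usual obstacle to counting, but you have only one. The natural method is to integrate the imino protons, and any count by NMR depends on all of them showing up. A neighbouring group that picks up and releases a proton at an awkward rate can smear signals until they are undetectable.

That is probably why a loop C•C pair stacked on a quartet can remove its four iminos near neutral pH, making four quartets read as three until the folded sample is acidified. It requires a base that titrates near the working pH, however. You have no cytosine, and thymine stays neutral at pH 7.

So record an ordinary water-suppressed spectrum at 25 °C in your present buffer, with no pH series. Integrate the whole Hoogsteen imino region, divide by the average area of a resolved one-proton signal, and divide by four. That gives your number of quartets.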